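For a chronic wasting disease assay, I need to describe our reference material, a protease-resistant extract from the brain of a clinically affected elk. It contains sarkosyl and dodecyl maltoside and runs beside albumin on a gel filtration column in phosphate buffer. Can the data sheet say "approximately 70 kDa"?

Put "size undetermined" for now. Large prions can elute there, probably held on the resin until your sample's micelles release them. Light scattering may just measure those micelles.

Compare extract and peak with monomer and size standards on sucrose velocity gradients, including one with detergent, and quote the sedimentation bound. Resistant particles from advanced disease are generally hundreds of kilodaltons to megadaltons, though small oligomers can dominate early infection or in vitro amplification products. The adsorption evidence comes from rodents and labs disagree, so test your elk material directly.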